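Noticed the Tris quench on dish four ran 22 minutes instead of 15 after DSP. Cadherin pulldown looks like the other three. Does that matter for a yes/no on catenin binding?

No, an extra seven minutes of quench doesn't matter. Tris just uses up the remaining reactive DSP, and it doesn't undo crosslinks that have already formed. Those need a reducing agent such as DTT to break them.

Since the cadherin pulldown matches the other three, keep dish four in the set and score catenin binding as usual against your IgG control. Jot down the 22 minutes and carry on.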